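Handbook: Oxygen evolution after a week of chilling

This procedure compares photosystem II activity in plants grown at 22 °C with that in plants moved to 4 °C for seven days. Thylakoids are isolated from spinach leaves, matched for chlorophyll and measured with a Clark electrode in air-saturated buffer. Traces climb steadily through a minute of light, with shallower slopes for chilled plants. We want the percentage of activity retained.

Conifer thylakoids can consume enough oxygen in the light to need nitrogen purging. These come from spinach, where purging makes little difference, so use the ordinary assay.

1. Use air-saturated buffer with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide, so that PSII has electron acceptors.
2. Add the sample, seal and record a dark baseline to measure drift.
3. Illuminate, subtract drift from the initial slope and normalize to chlorophyll, making preparations comparable.
4. Divide the chilled rate by the control rate and multiply by 100 to obtain the activity retained.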